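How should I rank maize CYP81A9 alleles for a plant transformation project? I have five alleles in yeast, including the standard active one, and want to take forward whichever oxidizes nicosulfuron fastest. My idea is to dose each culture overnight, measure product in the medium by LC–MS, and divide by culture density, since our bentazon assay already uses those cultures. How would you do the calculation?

Change the assay before calculating anything. Yeast expressing CYP81A9 can oxidize bentazon while leaving no detectable nicosulfuron product in the medium, even though its microsomes hydroxylate nicosulfuron. You could end up ranking five blanks. Poor uptake is one possible reason, but it hasn't been established. Specific activities require microsomes anyway.

Make microsomes from each allele and from an empty-vector strain. Use the standard allele on nicosulfuron as your positive control, and include reactions without NADPH. Trust the assay once the standard gives clear product and both negative controls give none. Bentazon cannot stand in for this check.

Each 100 µL reaction needs 250 µg microsomal protein and 200 µM nicosulfuron in 50 mM Tris-HCl, pH 7.5. Start it with NADPH at 1 mM and hold it at 28 °C for 20 minutes. You can go up to 120 minutes, but for rates, stay where product rises linearly. Quench with 100 µL of acetonitrile:hydrochloric acid (99:1), inject 5 µL, and follow m/z 411 for parent and 427 for product in positive mode.

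Divide product formed by time and by the amount of P450. Don't discard a preparation for lacking a carbon monoxide peak at 450 nm, as it can still be active. Instead, measure a tryptic peptide unique to the enzyme against an isotope-labeled standard. That counts inactive protein too, so be cautious about close rankings.

If you later add a herbicide that isn't validated in microsomes, retest negatives at 25 µM in 1 mL of induced culture for 24 hours at 30 °C, against an empty vector, regardless of expression. Pinoxaden activity can show up only that way with some wheat enzymes. If both formats fail, check substrate stability and cell extracts.

For now, report blanks in your validated assay as below detection, and choose the allele with the highest reproducible microsomal rate.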